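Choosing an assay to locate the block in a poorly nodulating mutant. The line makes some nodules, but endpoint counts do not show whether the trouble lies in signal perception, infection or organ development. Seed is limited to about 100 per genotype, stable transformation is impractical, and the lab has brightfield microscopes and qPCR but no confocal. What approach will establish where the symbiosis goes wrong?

I would run a staged time course with lacZ-marked rhizobia, which lets you count infections and primordia on the same roots by brightfield, without plant transformation.

1. Inoculate mutant and wild type in pouches on low nitrogen, using a highly compatible strain carrying hemA-lacZ at an OD600 of about 0.02. For Medicago A17, choose Sinorhizobium medicae WSM419, since S. meliloti 1021 can make a weak allele appear to fail earlier even when wild-type timing looks normal.
2. Harvest ten plants per genotype at 4, 7, 14 and 21 days. Fix in glutaraldehyde to suppress plant galactosidase, stain overnight with X-gal, and clear briefly in dilute bleach.
3. Count microcolonies, root hair threads, cortical threads, primordia, and white and pink nodules, and record root length.
4. Run a second strain in parallel, with six plants per genotype at 4, 7 and 21 days. Your mutant may respond alike to both, but report any defect that changes as strain-dependent.
5. Use another 24 seedlings for NIN and ENOD11 qPCR (or your species' equivalents) at 24 hours, with three pools of four each for mock and inoculated roots. That leaves spares for poor germination.

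Weak induction with few microcolonies suggests perception or early signaling. Plentiful microcolonies with stalled threads indicate an infection defect. Normal cortical threads with scarce or arrested primordia point to organ development.

If signaling looks weak, test root hair deformation with 1 to 10 nM Nod factor. If infection and development both fail, cytokinin treatment of uninoculated roots tests primordium formation independently.

Mark each root tip's position on the pouch at inoculation, because the first infections cluster near there.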